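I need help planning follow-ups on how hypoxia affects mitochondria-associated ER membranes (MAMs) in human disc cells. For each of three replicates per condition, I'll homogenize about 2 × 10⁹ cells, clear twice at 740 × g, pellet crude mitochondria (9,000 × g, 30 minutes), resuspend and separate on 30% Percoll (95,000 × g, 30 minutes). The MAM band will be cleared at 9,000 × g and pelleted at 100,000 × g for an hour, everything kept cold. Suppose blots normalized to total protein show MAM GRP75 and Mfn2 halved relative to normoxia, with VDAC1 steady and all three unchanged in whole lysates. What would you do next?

Before building on this, I'd ask whether the fraction could have changed for reasons unrelated to contacts. Cytosol might carry through, but most is discarded above the crude mitochondrial pellet, and the gradient and final spin remove more. Mfn2 is membrane-anchored and GRP75 is mainly mitochondrial, so cytosol is a poor source of either. To halve them by dilution, contaminants would have to make up about half the hypoxic fraction's protein, and VDAC1 would fall too. That doesn't fit.

Unequal contamination with mitochondria is more credible, particularly because much GRP75 sits in the matrix and hypoxia can alter mitochondrial fragility. However, simply recovering fewer mitochondria should also lower VDAC1. A selective loss of matrix contents wouldn't explain Mfn2. Your pattern, with unchanged lysates, is best read as reduced association of both proteins with MAMs, although it doesn't yet show fewer contacts.

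I'd therefore go ahead, first blotting the saved fractions for FACL4 and calnexin, a matrix or inner-membrane marker, and tubulin, and checking whether the missing proteins appear in purified mitochondria. The main next experiment should test contacts in intact cells, using IP3R–VDAC1 proximity ligation and electron microscopy of gap width and contact length, with fixation before reoxygenation. Then measure mitochondrial calcium uptake after IP3-mediated release, alongside ER calcium release and membrane potential, since hypoxia can alter both. I'd expect looser coupling and weaker transfer. If you see that, test whether a synthetic ER–mitochondria linker restores transfer and cell function. These assays also need far fewer cells than another fractionation.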